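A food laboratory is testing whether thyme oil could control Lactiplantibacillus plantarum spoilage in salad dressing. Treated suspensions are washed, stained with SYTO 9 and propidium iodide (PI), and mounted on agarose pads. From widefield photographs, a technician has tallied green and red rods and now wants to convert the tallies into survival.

Consider what each rod offers the dyes. An intact rod excludes PI and fills with green; call their number I. A permeable rod retaining nucleic acids turns red inside; call these R. A damaged rod that has apparently lost its nucleic acids takes up no red, but can retain SYTO 9 along its outline, where PI fails to replace it; call these H.

Widefield blur merges H with I. Writing N = I+R+H, the technician measures (I+H)/N, whereas the intact fraction is I/N. Their ratio is 1+H/I, so if half the green rods were hollow, the estimate would double. Since H cannot be negative, the green share caps survival among imaged rods, and R/N is the minimum damage. This reasoning fails if extracellular nucleic acids commonly give intact rods red shells.

The missing quantity lies within the green tally. Obtain it by imaging treated, untreated and killed rods with structured illumination, scoring each channel separately, and then compute I/N. Confirm survival by plating. Check that outlines actually occur in this species, since the observations are mostly staphylococcal and differ among laboratories.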